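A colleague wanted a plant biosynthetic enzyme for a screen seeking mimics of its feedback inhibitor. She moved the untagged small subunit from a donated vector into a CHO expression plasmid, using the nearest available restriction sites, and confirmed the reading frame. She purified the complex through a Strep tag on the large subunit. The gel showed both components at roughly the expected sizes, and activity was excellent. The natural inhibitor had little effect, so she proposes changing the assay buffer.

I would examine the small subunit before the buffer. Bases carried over ahead of its start codon may favor a later start, yielding mostly a shortened protein that binds its partner but no longer regulates it. Neither co-purification nor a roughly correct size excludes this.

She should find any early in-frame methionine and allow 0.11 kDa per residue skipped. Then she should reclone with only the cloning site and a Kozak element ahead of the coding region, leaving the terminus untagged and residue two unchanged. She also needs a control beginning at that internal methionine. Both should be sequenced from promoter through downstream junction.

On a gel resolving 1–2 kDa, the intact subunit should form a single band above the control. Comigration or a doublet calls for mass spectrometry. She should then compare specific activity and inhibitor titrations for both complexes and the large subunit alone. Three similar curves would send her back to the construct.

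Support for this mechanism is thin, and her leader may be harmless, but removing it costs far less than screening the wrong protein.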